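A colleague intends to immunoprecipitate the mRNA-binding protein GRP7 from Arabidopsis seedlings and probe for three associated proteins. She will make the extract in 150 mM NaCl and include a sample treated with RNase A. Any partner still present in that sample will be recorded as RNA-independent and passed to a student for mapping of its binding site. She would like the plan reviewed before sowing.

Most people would begin with exactly this single digest, and it settles the matter for any partner it releases. It is weaker evidence for those that remain. In human cells, overexpressed CERKL keeps three of its partners after RNase A at 150 mM NaCl, although the same dose reduces their binding in high salt. Salt without enzyme leaves them attached. Should GRP7 share this behaviour, the student could be mapping an association that RNA helps to hold.

She should divide one extract into three pairs and bring them to 150, 450 and 600 mM NaCl before digestion. One tube in each pair receives 100 µg/mL RNase A and the other receives buffer. After matched incubations and immunoprecipitation, she should compare partner per unit of GRP7 within each pair.

A decrease requiring both treatments is reported as RNA-dependent at high salt. Seedling complexes may need other concentrations, so removal by salt alone calls for an intermediate one. She should sow enough for six samples and assign the mapping only after reading them.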